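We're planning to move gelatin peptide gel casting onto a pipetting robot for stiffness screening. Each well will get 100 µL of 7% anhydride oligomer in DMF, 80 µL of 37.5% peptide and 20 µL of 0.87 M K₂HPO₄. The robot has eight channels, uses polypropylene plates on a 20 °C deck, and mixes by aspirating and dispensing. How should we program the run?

Look closely at the point where a small, concentrated addition enters a liquid capable of setting. Such additions can drive material out of solution before they are diluted. Whether that leaves a lasting defect depends on whether it dissolves again before the chemistry immobilises it.

For you, the addition is phosphate and the setting agent is the oligomer. In hand-mixed batches, phosphate and peptide form a white precipitate, probably by local salting out, and gels that start cross-linking at that stage are soft and irregular. I'd suspect the same in wells, so your screen could end up ranking mixing quality as though it were formulation.

Program the oligomer last, after the precipitate has redissolved. A final phosphate dispense would risk exactly the overlap you need to avoid. First add the 20 µL of phosphate to the 80 µL of peptide and mix thoroughly for at least 30 s. Tip mixing may need longer, so run this step in clear tubes of similar shape and increase the cycles until every channel leaves a completely clear liquid. If that proves slow, make a clear 4:1 peptide and phosphate premix by hand and dispense 100 µL per well. Then add 100 µL of oligomer, mixing each column immediately, and check the first gels against hand-premixed ones.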